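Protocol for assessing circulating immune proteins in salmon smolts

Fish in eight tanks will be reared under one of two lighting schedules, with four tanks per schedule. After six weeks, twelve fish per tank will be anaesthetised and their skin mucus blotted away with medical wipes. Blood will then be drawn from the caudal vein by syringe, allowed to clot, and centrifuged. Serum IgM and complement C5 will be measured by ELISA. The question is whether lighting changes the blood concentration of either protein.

Both proteins will be measured in the same serum preparation, without adjustment for the wipes. Absorbents matter when the assayed liquid is recovered from them, since they can retain some proteins more than others. Mucus collected that way needs a recovery check for each target against a no-absorbent control. Here the wipes only clean the skin, and the sample travels from vein to syringe without touching them.

The analysis will therefore follow the standard procedure. Sera will be assayed in duplicate, with both schedules represented on every plate. Concentrations will be read from standard curves and multiplied by their dilution factors. Samples outside the working range will be rerun at a suitable dilution.

For each protein, we will average log concentrations within each tank and compare the two sets of four tank means with a two-sample t-test. The difference and its 95% confidence interval will be back-transformed to a fold change. Conclusions will concern circulating protein, which is the stated question, and will not be extended to skin mucus.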